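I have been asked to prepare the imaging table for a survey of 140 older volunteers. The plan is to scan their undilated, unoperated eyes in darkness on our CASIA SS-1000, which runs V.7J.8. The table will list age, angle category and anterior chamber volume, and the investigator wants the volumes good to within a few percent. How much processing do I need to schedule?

If the table included iris volume, I would have to edit every slice, since this software trims the root and pupil margin and comes out roughly 7-10% under expert tracing. But my only volume is the chamber's. Its automatic reading averages just 1% or so above the traced value, and the investigator accepts a few percent. Retracing would therefore buy nothing that this survey needs. I will screen for blinks and movement as usual, export the automatic chamber volumes and fill in the table from those.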